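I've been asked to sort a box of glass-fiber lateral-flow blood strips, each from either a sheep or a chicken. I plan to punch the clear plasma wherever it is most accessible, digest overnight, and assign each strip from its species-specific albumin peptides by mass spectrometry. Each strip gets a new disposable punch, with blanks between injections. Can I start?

Carryover is the first worry, and the disposable punches and blanks address it.

My sampling position will wander, though, and that distorts comparisons whenever positions differ in the property being reported. With human blood, the first 5 mm beyond the red cells can yield nearly twice the protein per area. For quantification, I'd discard it, take 5 to 20 mm and normalize to total protein.

These strips may well have that gradient, but I'm reporting identity. Albumin is abundant enough that halving it doesn't matter, and no position turns sheep peptides into chicken peptides.

I'll start as planned, punching any convenient clear area and calling the species from several distinguishing peptides.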